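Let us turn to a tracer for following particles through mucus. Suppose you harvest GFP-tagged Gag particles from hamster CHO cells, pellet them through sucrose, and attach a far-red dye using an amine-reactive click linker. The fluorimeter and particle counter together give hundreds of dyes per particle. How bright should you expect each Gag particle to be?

You cannot tell yet. Those cells also shed vesicles, which pellet alongside your particles and may react far more readily. A vesicle minority can capture almost all the dye, leaving most Gag particles apparently unlabelled. That happens with HEK293 material, but CHO needs its own check.

So label vesicles from mock-transfected cells, matching culture history, vesicle concentration and chemistry. Multiply their dyes per particle by your preparation's GFP-negative fraction. If that reaches your average, vesicles could explain everything. Then image both colours and count what share of green spots have dye within 200 nanometres.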